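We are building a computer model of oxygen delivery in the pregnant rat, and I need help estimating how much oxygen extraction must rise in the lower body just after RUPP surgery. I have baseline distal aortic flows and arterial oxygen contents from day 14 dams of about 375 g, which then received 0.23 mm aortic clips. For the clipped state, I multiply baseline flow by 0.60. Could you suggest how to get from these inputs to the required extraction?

Replace the 0.60 multiplier first, using about 0.15 provisionally. A 0.23 mm clip is nearly occlusive when applied, so the often quoted 40% reduction would overstate your aortic oxygen delivery roughly fourfold.

That replacement rests on limited evidence, so measure your own. In comparable dams under stable anesthesia, record with a transit-time probe below the clip site for ten minutes before placement and five afterward. Each animal's multiplier is its flow afterward divided by its flow beforehand.

Then calculate delivery as baseline flow × multiplier × arterial oxygen content. Required extraction is lower-body oxygen demand divided by delivery, so you also need a demand estimate. A result above one means that this aortic supply alone cannot meet demand. Model ovarian inflow separately, because the uterus is fed from both ends.

If you want animals that really retain 60–65% of aortic flow, start a new group near 0.43 mm and refine the gap in small increments against the probe. Label the existing animals as severely restricted.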